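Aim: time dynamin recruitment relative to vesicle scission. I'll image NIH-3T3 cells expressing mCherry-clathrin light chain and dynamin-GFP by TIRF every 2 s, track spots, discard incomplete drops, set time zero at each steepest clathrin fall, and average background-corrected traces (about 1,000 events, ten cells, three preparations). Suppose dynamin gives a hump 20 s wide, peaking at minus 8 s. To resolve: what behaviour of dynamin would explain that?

Let's start with what sets our zero. Clathrin fluorescence in TIRF falls when the coat disassembles or moves away from the glass. Neither is membrane scission, and a freed vesicle can linger with its coat on for seconds to tens of seconds. Discarding incomplete drops doesn't remove that variable delay.

Now suppose there is no prolonged dynamin build-up at all, only a burst lasting a few seconds at scission. If clathrin falls about 8 s later, with delays spread over roughly 20 s, we get our hump. We also get it if dynamin really stays for 20 s at every pit. The plausible timing scatter is as large as the feature itself, and averaging 1,000 events just makes the blur smoother.

So we can say that dynamin is recruited, on average, before clathrin disappears. A briefer burst near scission, shifted and broadened by our alignment, is the likeliest contributor, but we cannot infer a 20 s residence or a peak 8 s before scission. We should inspect individual burst widths and offsets, then align to scission itself, using pHluorin-tagged transferrin receptor with alternating external pH and a red dynamin reporter.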